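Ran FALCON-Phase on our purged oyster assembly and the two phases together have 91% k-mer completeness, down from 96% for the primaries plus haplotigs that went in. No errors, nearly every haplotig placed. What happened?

Most likely, haplotig ends were trimmed off. Swapping blocks between phases conserves nearly all k-mers, but FALCON-Phase by default keeps only each haplotig's aligned span. In a structurally variable genome like an oyster's, haplotype-specific ends often don't align and are silently discarded during mincing.

I'd check these in order:

- Placed haplotigs were trimmed. Compare total minced length with the input, counting unplaced haplotigs separately. If much is missing, edit the placement script to report each haplotig's start as zero and its end as its full length, still using the alignment to locate it on the primary. Rerun from placement onward. Retained ends aren't necessarily positioned or phased correctly, so check important ones against spanning reads.
- Overlapping or nested haplotigs were filtered out. Compare bases retained in the final phase blocks, since a few long losses barely affect the count. Keep the longest haplotig per locus and save the rest as alternates.
- Purged haplotigs never reached placement, so your placement rate excludes them. Compare name_mapping.txt with the input FASTA, then assign any missing ones to primaries and rerun.

To tell these apart, use meryl to extract read-supported k-mers present in the input but absent from both phases, and locate them on the input contigs. Missing ends point to the first cause, and whole missing haplotigs to the other two. Use the same read database throughout, and compare before any further polishing, which can erase alleles.

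If rerunning doesn't help, keep the lost sequence in a separate alternate file. Completeness with that included should return to about 96%.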